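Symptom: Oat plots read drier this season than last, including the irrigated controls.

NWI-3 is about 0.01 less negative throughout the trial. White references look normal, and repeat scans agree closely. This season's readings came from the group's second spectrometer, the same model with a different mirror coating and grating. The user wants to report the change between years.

Different optics can offset 970 nm indices despite good white references. The size is poorly established, so measure it. Scan identical wet and dry plots with both units simultaneously, matching geometry, panel, and smoothing. Graph first-unit minus second-unit values against their means. Add the average difference to this season's data, or use Deming regression if the graph slopes. Validate on separate plots, and report only a change exceeding calibration and sampling uncertainty combined. Without paired scans, say that the shift could reflect the season, the instrument, or both.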